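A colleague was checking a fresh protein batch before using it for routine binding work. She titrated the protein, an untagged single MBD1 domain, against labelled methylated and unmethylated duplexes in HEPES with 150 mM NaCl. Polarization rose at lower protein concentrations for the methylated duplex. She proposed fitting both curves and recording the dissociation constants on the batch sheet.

Her plan is sound. Loss of methylation preference at 150 mM NaCl is a concern with the three-domain GST fusion, whose extra domains probably strengthen nonspecific binding. That construct calls for about 400 mM NaCl and 1.5 µM protein to separate fully methylated from hemimethylated DNA, with competitor DNA an untested alternative. Hers is a single domain, which already shows some preference at 150 mM. Reports across labs are mixed, so always check both probes, as she did. She should keep her buffer, fit the curves and record the constants.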